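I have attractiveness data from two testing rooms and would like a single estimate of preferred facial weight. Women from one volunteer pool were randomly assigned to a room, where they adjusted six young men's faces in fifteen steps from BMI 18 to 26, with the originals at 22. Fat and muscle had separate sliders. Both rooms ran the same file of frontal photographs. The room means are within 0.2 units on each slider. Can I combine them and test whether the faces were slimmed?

Most people would pool the rooms and test the mean against 22, and that is right for your data.

Pooling misleads when the sets use different stimulus formats. Men's faces shown as 3D models in front and half-profile views tend to be set roughly one and a half BMI units heavier than frontal photographs, so a mixed average can show slimming that belongs to the photographs alone. Both of your rooms showed the same frontal photographs. There is no format difference to estimate or correct, and close agreement between similar groups of women is what you would expect.

Proceed as follows.

1. Convert each response to BMI. With steps numbered 1 to 15, BMI = 18 + (step − 1) × 8/14.

2. Average the six faces for each woman, keeping fat and muscle apart because they are different shape changes. This gives one value per woman per slider and avoids counting her repeated trials as independent observations.

3. Plot the responses as you normally would, looking for recording errors and pile-ups at the ends of the scale.

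4. Combine the women from both rooms. For each slider, calculate the mean, the standard deviation s and a 95% confidence interval.

5. Calculate t = (mean − 22) / (s / √n), where n is the number of women, and use n − 1 degrees of freedom. An interval lying wholly below 22 supports a preference for reducing that component in these faces.

6. Report the pooled estimates, with the room means as descriptive detail.

In the write-up, describe the result as the preferred weight for these young men's faces in frontal photographs. You need no extra testing session to support that statement.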